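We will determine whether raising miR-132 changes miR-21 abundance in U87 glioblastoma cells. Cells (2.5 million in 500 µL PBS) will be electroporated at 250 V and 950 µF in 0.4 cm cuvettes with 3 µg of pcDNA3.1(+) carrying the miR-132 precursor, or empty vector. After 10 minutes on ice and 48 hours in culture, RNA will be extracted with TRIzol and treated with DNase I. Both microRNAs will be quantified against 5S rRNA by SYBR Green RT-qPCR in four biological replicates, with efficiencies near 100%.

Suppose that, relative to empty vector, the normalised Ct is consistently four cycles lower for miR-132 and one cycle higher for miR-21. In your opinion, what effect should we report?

Electroporation briefly opens the cell membrane so that plasmid can enter. The CMV promoter in pcDNA3.1(+) then drives transcription of the precursor, which the cell processes into mature miR-132. In qPCR at close to 100% efficiency, the product doubles each cycle, so relative abundance is 2 raised to the power of −ΔΔCt. A lower normalised Ct means more starting RNA.

The pulse and the foreign DNA both stress cells, and miR-21 responds to stress, so it is reasonable to ask whether delivery could produce the shift. To do so, it would have to act differently in the two groups. Here both receive the same pulse, the same mass of DNA, the same backbone and the same 48 hours of recovery, and a short precursor insert barely changes plasmid size or copy number. Any effect of delivery is therefore already present in the empty-vector baseline. Untreated cells might give different absolute levels, but that would not alter the comparison that isolates the insert.

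For miR-132, a ΔΔCt of −4 gives a 16-fold increase, confirming that overexpression worked. For miR-21, a ΔΔCt of +1 gives a relative abundance of 0.5. A one-cycle shift is modest, but it is well within what qPCR can resolve when it recurs across four biological replicates. Calculate the statistics on the ΔCt values, convert the confidence limits to fold changes, and show the individual replicates.

You should report that miR-132 overexpression of about 16-fold lowered miR-21 abundance by about 50% in U87 cells at 48 hours, normalised to 5S rRNA and relative to empty vector.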